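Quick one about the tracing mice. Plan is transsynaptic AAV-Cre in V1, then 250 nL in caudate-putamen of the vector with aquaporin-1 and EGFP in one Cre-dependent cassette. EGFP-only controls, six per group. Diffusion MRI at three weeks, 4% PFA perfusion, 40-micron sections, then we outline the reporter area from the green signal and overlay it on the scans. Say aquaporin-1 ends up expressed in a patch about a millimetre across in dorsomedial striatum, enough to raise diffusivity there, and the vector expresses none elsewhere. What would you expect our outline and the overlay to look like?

The outline is only useful if green marks the cells making aquaporin-1, so I'd first ask whether the two could come apart. That would take something like separate vectors infecting different cells, or independent control of the two genes. Here they share one Cre-dependent cassette, so the same recombination event switches on both. Soluble EGFP fills the cytoplasm while aquaporin-1 sits in membranes, but within the patch that difference is far smaller than an MRI voxel. Any faint green axons leaving it are easy to tell from labelled cell bodies. EGFP survives 4% PFA well, and a millimetre spans about 25 of your sections, so you'll have plenty to trace.

I'd expect a green outline about a millimetre across in dorsomedial striatum, sitting over the area of raised diffusivity, with edges agreeing to within a voxel or so once registration takes up the shrinkage. The EGFP-only mice should have a similar green patch with no matching rise in diffusivity.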